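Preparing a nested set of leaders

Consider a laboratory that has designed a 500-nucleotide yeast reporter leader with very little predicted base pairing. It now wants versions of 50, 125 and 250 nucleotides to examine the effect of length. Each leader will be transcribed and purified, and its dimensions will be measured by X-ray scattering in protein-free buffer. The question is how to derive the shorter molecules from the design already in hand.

Most people would simply truncate the long sequence, and here that is appropriate. The approach becomes misleading when the readout is yeast translation. Avoiding pairs can enrich repressive cytosine-rich motifs that accumulate with length, while trimming the cap end may alter ribosome recruitment. Such experiments need motif exclusion and a fixed 5ʹ end.

These RNAs, however, are measured alone in buffer, where there is no initiation to repress. Make the truncations, check that each retains similar composition and low predicted pairing, verify that the purified RNA is intact, and plot size against length.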